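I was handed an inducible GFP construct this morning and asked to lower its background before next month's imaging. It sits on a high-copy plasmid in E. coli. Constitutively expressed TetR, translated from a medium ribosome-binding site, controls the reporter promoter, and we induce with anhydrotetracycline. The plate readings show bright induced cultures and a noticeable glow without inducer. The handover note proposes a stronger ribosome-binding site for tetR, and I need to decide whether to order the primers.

Could more regulator make things worse? That happens when a LuxR-type activator is so abundant that it turns on transcription without ligand, and then cutting its translation about a hundredfold can help. My regulator is TetR, though, which is a repressor. It keeps the promoter off by occupying the operators, so scarcity usually increases leak. The proposal therefore points the right way. I will order the primers, leave GFP translation alone, and compare dose responses to confirm that background falls and our usual dose still induces fully.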